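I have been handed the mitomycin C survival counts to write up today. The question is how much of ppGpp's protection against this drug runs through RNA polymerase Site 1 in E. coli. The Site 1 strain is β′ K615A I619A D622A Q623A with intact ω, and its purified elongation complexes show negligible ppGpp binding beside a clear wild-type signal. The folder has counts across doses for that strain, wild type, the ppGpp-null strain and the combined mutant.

Could a weak phenotype mislead me here? It could with the older R362A R417A K615A, ωΔ2–5 allele, which spares most guanine contacts and can understate the site's role. This strain has lost base recognition, though, and binding has already been checked in the elongation complex. I can treat the site as inactive.

I will normalize each count to its untreated control, plot survival against dose, and compare the four curves as usual. If the Site 1 effect is small, I will report it as small for this drug.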